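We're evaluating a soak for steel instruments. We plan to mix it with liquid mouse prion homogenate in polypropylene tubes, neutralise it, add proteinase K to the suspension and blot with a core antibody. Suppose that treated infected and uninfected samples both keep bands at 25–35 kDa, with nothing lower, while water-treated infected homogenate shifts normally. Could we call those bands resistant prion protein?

You are right to ask before rejecting a signal for missing a set criterion, since unusual positives get lost that way. Selective nucleotide-binding proteins can miss a screening threshold, for example, probably because other proteins raise the background.

That trap needs real positives that lack the expected trait. Prion protein digested while dried on steel can be one, surviving unshifted while matched uninfected carriers clear. Your material, however, is digested in suspension, where the 6–8 kDa shift is still expected.

Read the blot conventionally. Full-length bands that also survive in uninfected homogenate indicate incomplete digestion, perhaps from carried-over soak. Remove the residual soak and repeat, starting at 25 µg/mL for 30 minutes at 37°C. Once the uninfected sample clears, score resistance by the shifted core at 19–30 kDa.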